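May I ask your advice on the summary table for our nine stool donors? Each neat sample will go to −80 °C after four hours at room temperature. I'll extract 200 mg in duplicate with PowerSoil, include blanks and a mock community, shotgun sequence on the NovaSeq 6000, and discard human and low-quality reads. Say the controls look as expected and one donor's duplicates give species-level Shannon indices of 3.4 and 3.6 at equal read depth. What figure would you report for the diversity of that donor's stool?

I picture a bacterium in that stool during the four-hour wait. It cools and its metabolism slows, but it stays in its own dense matrix with no fresh nutrients. Oxygen reaches the surface while the interior remains largely anoxic. Could facultative organisms such as E. coli bloom? They might manage a few divisions near the surface, but from a typical share below one percent, that would barely move Shannon diversity. An anaerobe killed by air still holds its DNA over this interval and gets counted, and freezing then stops further change.

Next the cell meets the beads. A tough Gram-positive may resist lysis and be underrepresented, but a bias large enough to distort the index substantially should have shown in the mock community, assuming it went through extraction as whole cells. The gap of 0.2 between duplicates is plausible for separate portions of a patchy material.

I would report the mean, 3.5, with the duplicate values of 3.4 and 3.6 alongside, as that donor's species-level Shannon diversity. I'd put the read depth, profiler, database and logarithm base in the table footnote.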